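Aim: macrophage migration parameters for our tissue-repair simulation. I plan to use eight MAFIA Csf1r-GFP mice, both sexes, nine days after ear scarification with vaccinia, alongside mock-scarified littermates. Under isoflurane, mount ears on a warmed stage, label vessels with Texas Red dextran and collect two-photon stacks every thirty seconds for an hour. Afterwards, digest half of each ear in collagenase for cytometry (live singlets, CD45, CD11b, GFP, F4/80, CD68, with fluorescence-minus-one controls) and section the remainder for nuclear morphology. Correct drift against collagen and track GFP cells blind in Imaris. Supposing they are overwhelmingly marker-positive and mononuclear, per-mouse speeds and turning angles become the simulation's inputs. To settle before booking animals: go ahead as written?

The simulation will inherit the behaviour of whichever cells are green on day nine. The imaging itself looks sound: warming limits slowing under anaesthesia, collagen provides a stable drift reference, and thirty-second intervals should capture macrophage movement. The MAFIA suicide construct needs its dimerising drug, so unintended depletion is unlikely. Identity is less secure. Could a cell that is not a macrophage pass every check? The Csf1r reporter and CD11b both extend to Ly6G-positive cells, so excluding these rests on F4/80, CD68 and nuclear shape. Inflammation can weaken all three together, because activated or immature Ly6G-positive cells can carry both markers and have unsegmented nuclei. Day nine is no guarantee either, since a vaccinia lesion may still be recruiting. An overwhelmingly positive, mononuclear result could therefore hide a large second population, whose speeds and turns would enter the simulation as macrophage behaviour. Mock ears lack that infiltrate and would not expose it.

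Before booking the cohort, I would add Ly6G, using the specific clone 1A8, and Ly6C to the panel in a few day-nine ears. If Ly6G-positive cells are rare among the green cells, proceed, with Ly6C indicating the share of recent monocytes. If they are common, image CX3CR1 reporter mice instead, confirming that the labelled cells lack Ly6G.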